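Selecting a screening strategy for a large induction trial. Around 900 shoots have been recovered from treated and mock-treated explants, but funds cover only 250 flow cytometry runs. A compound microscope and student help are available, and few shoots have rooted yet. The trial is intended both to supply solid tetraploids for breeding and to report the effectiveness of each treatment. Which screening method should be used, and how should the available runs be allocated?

I'd prescreen by guard cell length and confirm by flow cytometry, but reserve some runs for a random sample. Testing only promising shoots would find breeding material while biasing your treatment comparison. Root tip counts are too slow here, and you have few roots.

Draw the random sample first, allowing about 120 runs, divided equally among the treatments and the mock group. The mocks need a full share because handling, such as shaking with solvent, can sometimes yield tetraploids and mixoploids without any drug. Take one shoot per explant, since siblings may share a doubling event. Spend another 80 runs on the best remaining stomatal candidates, and keep 50 for retests and failed preparations.

Have the students measure 20 stomata per shoot at 400×, using coded peels or nail varnish impressions from fully expanded leaves of similar age. At ten minutes each, 900 shoots will take 150 hours. Guard cells about 1.25 times the control length are a reasonable starting threshold, but measure the random sample first and adjust the cutoff against its flow results. Mixoploids will slip through because stomata reflect only the epidermis.

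Report tetraploid and mixoploid frequencies from the random sample, with confidence intervals, alongside survival and estimated tetraploids per explant treated. Credit the drug only with the yield above its matched mock. With four treatments and one mock group, you'll have only about 24 shoots each, enough to reveal only large differences. Yields of a few percent will be inconclusive even if every mock reads diploid. A statistician can improve those estimates using the stomatal data, so record why each shoot was tested.

If stomata separate the ploidies poorly, use the 80 candidate runs on pools of three or four equal leaf pieces, then test positive pools individually. This pays when fewer than about one shoot in ten carries doubled tissue, provided you can detect a known tetraploid in a trial pool. At higher frequencies, run individuals from the best treatments.

Save the final retests for new leaves after two subcultures or rooting, with an internal standard, because apparently solid tetraploids can prove chimeric. Keep the rejected shoots alive until you have enough confirmed parents.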